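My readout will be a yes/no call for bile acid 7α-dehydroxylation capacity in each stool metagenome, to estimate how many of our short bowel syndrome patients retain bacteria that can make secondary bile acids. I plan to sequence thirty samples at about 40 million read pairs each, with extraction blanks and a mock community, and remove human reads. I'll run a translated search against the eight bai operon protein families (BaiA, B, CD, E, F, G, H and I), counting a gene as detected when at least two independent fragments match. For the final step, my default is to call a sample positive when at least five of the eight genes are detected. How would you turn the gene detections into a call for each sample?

The blanks and mock community address contamination and gross processing failures, so the first consideration is depth. With 40 million microbial read pairs, an organism at 0.1% abundance with a 3.5 Mb genome gives roughly six fragments from a 500-base gene. At 0.01%, it gives fewer than one. That is useful sensitivity, although heavy human contamination would reduce it.

Allowing three missing genes sensibly tolerates such dropout, but it assumes that each detection is evidence of the pathway. Most of these proteins belong to widespread families. BaiA is a short-chain dehydrogenase, BaiB a CoA ligase, BaiCD and BaiH are flavin oxidoreductases, BaiF is a CoA transferase, and BaiG is a transporter. Short translated reads from unrelated enzymes could therefore satisfy six of the eight searches without any 7α-dehydroxylating organism being present.

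This matters particularly in short bowel syndrome, where Enterobacteriaceae and lactobacilli often dominate and carry such homologs. Requiring two fragments does not help, because an abundant homolog supplies many. Clean blanks would not expose the error either. The default thus risks calling positive the very patients who have lost the pathway.

The call needs a more discriminating anchor. BaiE, the 7α-dehydratase, performs the pathway's defining step and is the best candidate, whereas BaiI is not present in every competent strain. BaiE is short, so requiring it costs some sensitivity, but that is preferable to a tally that unrelated bacteria can fill.

I would call a sample positive only when baiE is among the five or more genes detected, with its two or more fragments matching established BaiE sequences better than related non-Bai proteins included as decoys. Report the remainder as "not detected" at their post-filtering depth.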